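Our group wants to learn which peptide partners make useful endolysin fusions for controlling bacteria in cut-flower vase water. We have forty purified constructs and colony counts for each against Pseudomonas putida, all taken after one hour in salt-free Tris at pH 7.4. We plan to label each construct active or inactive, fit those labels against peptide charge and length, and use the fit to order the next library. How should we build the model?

Remeasure all forty constructs across buffer, pH and time before fitting anything. The reason follows from how the counts arise.

Suppose, for simplicity, that enzyme adds a constant death rate k. Then treated CFU = control CFU × exp(−kt), so the log reduction is R = log10(control CFU/treated CFU) = kt/2.303.

However, k depends jointly on construct, buffer and pH. It can be near zero in Tris at pH 7.4 yet substantial in HEPES or more alkaline Tris. Small t also makes R small. Your labels therefore confuse poor constructs with unsuitable conditions, and the model would inherit that confusion. The dependence is too poorly understood to correct mathematically.

Separating these causes requires varying each factor. Cross 20 mM Tris and HEPES with pH 7.4 and 8.0, set at assay temperature. Starting near a million CFU/mL, neutralize and plate at 0, 1, 3, 6 and 12 hours. Calculate R against matched, surviving storage-buffer controls, and confirm new positives in three independent cultures. Model R with the conditions included, and test promising constructs in vase water before ordering.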